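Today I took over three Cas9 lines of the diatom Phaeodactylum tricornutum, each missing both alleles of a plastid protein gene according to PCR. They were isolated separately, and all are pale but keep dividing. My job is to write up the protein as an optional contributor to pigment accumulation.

This alga is a heterozygous diploid, so I cannot trust agreement alone. Editing, or selection for surviving it, might have left all three homozygous along a chromosome, accounting for their color or their viability.

Before writing, I need genomes from these lines, their direct progenitor and similarly edited controls. I will trace alternate reads over total reads at every originally heterozygous site. Stretches at 0 or 1 reveal lost heterozygosity, and controls show whether editing alone does that. If every knockout has long stretches, I can claim only survival in that changed background.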